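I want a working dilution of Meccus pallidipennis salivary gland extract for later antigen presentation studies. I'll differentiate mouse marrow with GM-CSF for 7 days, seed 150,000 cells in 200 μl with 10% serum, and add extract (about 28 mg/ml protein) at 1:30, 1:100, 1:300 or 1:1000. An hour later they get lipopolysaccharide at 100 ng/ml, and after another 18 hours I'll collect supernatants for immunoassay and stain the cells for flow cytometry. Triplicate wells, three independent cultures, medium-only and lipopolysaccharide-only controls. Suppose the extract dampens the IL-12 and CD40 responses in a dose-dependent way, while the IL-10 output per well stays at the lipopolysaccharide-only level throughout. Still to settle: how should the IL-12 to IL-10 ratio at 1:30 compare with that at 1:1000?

I picture a dendritic cell at 1:30 sitting in roughly 0.9 mg/ml of gland protein, against 0.03 mg/ml at 1:1000. It has an hour with the extract, then senses lipopolysaccharide and secretes cytokines over the following hours, with the extract still present.

My first question is whether it survives. Crude extract at that concentration could be toxic, and fewer cells would make less IL-12. But substantial killing should also lower IL-10 per well, and that holds steady across a thirtyfold dose range. Survivors would have to compensate almost exactly at each dose, or death would have to come after IL-10 secretion yet before IL-12 secretion, although the two overlap considerably. Neither seems likely. Lower CD40 on cells gated as live would also be a change per cell, so I would include a viability dye in the stain.

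I also wonder whether salivary proteases could digest IL-12 as it accumulates. They would have to work in 10% serum, with its protease inhibitors, spare IL-10 and separately lower CD40. Selective damping of the cells' response explains the pattern more simply.

I therefore expect the IL-12 to IL-10 ratio to be lower at 1:30 than at 1:1000. With the denominator constant, it falls by the same factor as IL-12, and the 1:1000 value lies nearest the lipopolysaccharide-only control. That shift reflects less IL-12, with no induction of IL-10. For antigen presentation work, I would take the most dilute extract that still clearly lowers IL-12 and CD40.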